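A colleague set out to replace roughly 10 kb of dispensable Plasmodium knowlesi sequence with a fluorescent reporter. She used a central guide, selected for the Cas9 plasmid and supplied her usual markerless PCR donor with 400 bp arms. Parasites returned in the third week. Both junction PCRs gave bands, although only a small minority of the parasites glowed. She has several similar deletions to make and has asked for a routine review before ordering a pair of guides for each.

She should change the donors first. With each arm about 5 kb from the break, a small and variable edited fraction is normal for 400 bp of homology. Doubling that to 800 bp can raise it about fourfold, to around half, without another guide.

Paired guides seem necessary if one assumes that editing collapses with distance. In this parasite the decline among survivors is gentle, probably because it has no canonical end joining and most cut cells that fail to use the donor die.

For each new deletion, I recommend one good internal guide, arms of 800 bp or more within 5 kb of the cut, and a PCR donor no longer than about 6 kb. After recovery she should count the fluorescent fraction, p, which junction bands cannot supply, and screen at least ln(0.05)/ln(1 − p) clones for both junctions and loss of the target.

Her present culture may still serve, since even p = 0.1 calls for only 29 clones. Support for these expectations across loci is thin, so she should check the first redesign before building the rest.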